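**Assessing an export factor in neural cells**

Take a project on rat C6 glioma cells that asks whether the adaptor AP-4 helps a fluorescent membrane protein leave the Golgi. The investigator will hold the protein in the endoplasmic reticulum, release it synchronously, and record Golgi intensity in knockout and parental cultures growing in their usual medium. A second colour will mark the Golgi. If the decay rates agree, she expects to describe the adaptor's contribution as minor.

That description requires a measurement without microtubules. In HeLa cells, losing the related adaptor AP-1 leaves GPI-anchored cargo exit nearly unchanged, yet stretches it to 1.5 to 2 times the control duration when microtubules are gone. Anything similar here would escape her assay.

Divide each line between ordinary medium and 10 µM nocodazole, a microtubule-disassembling drug, starting four hours before release and continuing throughout. Release with 100 µg/mL cycloheximide and image every Golgi stack for two hours. Measure arrival separately, compare half-times from the peak, and look for tubules. A larger defect in nocodazole, or excess tubules, calls for reporting both conditions and examining sorting. With neither, the intact-cell result stands.

A student asks, "Can I count on this in rat cells, and what if it doesn't work?"

It isn't established for these cells or AP-4, so watch the treated controls, which should slow only modestly. Even a clear defect shows only a role in microtubule-independent export, without measuring AP-4's share of normal traffic. If controls stop exporting, set that arm aside, withhold the word "minor", and compare cargo mixing in the tubules of intact parental and knockout cells.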